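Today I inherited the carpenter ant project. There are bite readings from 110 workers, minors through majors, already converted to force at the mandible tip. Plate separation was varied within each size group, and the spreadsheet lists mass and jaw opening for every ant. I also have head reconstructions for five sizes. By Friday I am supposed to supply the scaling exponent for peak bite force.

The opening at which a jaw is strongest can depend on body size. My wide-gaping minors might be nearer their peak than the majors, in which case a pooled curve could tilt the slope the wrong way. I'll build force-angle curves from the five reconstructions, fit each group's angle of optimal fibre length, and test those angles against mass. Then I'll divide each reading by its size-specific fraction of peak and rerun the log-log fit. Only one species supports this shift, so I'll check that any trend holds without my thinnest groups.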